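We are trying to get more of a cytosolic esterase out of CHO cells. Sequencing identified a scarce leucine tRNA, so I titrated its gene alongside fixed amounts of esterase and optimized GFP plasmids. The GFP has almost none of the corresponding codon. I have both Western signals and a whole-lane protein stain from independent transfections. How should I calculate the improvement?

Dividing by GFP is customary, but it erases any benefit that both proteins share. A scarce tRNA can raise a reporter that nearly lacks its codon, as tRNA-Thr(UGU) does in HEK293 cells. Whether yours does so in CHO cells needs testing.

Divide each esterase band by its lane's total protein, then divide by the corresponding value without added tRNA. Average across transfections, since staining does not correct for delivery. Analyze GFP identically as a second outcome, including a titration without esterase, and accept it as a reference only if it stays flat.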